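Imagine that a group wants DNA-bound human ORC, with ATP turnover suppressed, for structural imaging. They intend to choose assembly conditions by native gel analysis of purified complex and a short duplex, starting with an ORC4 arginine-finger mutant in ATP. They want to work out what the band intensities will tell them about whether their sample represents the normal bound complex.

Each DNA molecule runs either free or bound, so the single-ORC band gives a bound fraction f = shifted/(shifted + free). Well below saturation, f tracks binding strength. Nucleotide stimulation is then S = f(with nucleotide)/f(without).

Treating the mutant as normal ORC paused before hydrolysis assumes that the mutation preserves S. In budding yeast gel shifts on naked ARS1, it does not: S is about seven for wild type and one for the mutant. Hydrolysis seems necessary, yet wild type binds about as well with ATPγS as with ATP. The analogous human mutant also loses ATP-dependent binding, so it is a poor starting choice.

Carrying the yeast ATPγS remedy over to human ORC is a further assumption, which needs checking. In the assembly buffer, compare identically handled, subsaturating mutant and wild type, with and without ATP, beside wild type with ATPγS. Leave out Cdc6 and Mcm2–7, since ATPγS would inhibit their hydrolysis too. Measure turnover if assembly is long, because ATPγS is slowly hydrolysed. Take forward only a condition whose binding matches wild type with ATP.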